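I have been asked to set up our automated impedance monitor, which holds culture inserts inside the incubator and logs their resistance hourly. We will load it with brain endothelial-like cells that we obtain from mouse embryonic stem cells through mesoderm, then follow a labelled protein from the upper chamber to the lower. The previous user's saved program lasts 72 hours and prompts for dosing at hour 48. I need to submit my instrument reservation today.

If I simply reused that program, I could report leakage as protein transport. Dosing at hour 48 fits many human stem-cell cultures, whereas our mouse cells keep tightening for about a week, whichever instrument watches them. The trace would end while resistance was still climbing.

I will reserve eleven days. I will coat with 80 µg/mL collagen IV and 20 µg/mL fibronectin, as laminin-511 would probably cost me half the resistance, and seed 1 × 10⁶ cells/cm². The monitor does not feed anything, so I need a daily rota for medium changes with 10 µM retinoic acid.

Feeding disturbs the readings, so I will compare values taken just before each change, blank-subtracted and multiplied by area. I will ignore low values on days 2–3 and dose once the curve flattens, probably on day 7 or 8 and within days 5–10.

The expected timing comes from one line, so my first run will be a time course. The 300 Ω·cm² acceptance level was used for antibodies, and I will test it with a non-transported protein of similar size.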